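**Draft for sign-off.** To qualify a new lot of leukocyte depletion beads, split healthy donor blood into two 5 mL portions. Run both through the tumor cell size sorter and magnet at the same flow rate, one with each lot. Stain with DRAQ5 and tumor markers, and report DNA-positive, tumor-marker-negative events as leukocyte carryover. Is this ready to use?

**Comments.** The readout treats every nucleus as a cell that the reagent should have caught. Yet removal by surface binding cannot touch objects that have lost their surface, however good the reagent.

Here bare nuclei can pass the sorter, bypass the magnet and inflate carryover for both lots, blurring a real difference between them. They can be the biggest background class, outnumbering leukocytes and far outnumbering erythroblasts. Count them separately:

1. Add fluorescent concanavalin A for the nuclear envelope, plus CD45/CD16, glycophorin A and CD41.
2. Set the lectin threshold using intact cells and isolated nuclei.
3. Score lectin-positive, lineage-negative events as bare nuclei, checking for absent cytoplasm in brightfield.
4. Total the four classes. Coverage can exceed 90%, so recheck staining if yours is much lower.
5. Compare lots on CD45/CD16-positive leukocytes per milliliter of input blood, listing bare nuclei separately.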